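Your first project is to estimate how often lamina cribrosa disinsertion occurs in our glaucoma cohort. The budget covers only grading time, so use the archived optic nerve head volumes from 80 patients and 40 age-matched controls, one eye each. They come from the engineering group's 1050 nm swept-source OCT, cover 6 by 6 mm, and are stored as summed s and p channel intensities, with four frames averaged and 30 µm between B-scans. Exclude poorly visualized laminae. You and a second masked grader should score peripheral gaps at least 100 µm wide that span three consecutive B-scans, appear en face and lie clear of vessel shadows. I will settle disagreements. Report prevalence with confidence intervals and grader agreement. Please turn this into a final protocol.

I am calling a dark patch a gap, so I need to know what else could darken the edge of the lamina. The peripapillary sclera is birefringent and changes the polarization of the light passing through it. With a single detection channel, that could produce dark bands just where I expect disinsertion. These volumes sum the s and p intensities, however, so signal leaving one channel is recovered in the other, and I see little reason to worry.

Vessels cast shadows, but the criteria already exclude those. Averaging four frames suppresses speckle at the cost of some blur if the eye moves, yet neither speckle nor a motion line is likely to produce a 100 µm gap that persists over three B-scans and looks convincing en face. The 30 µm spacing suits lesions of that size. Smaller ones will be missed, which is a limit of the definition.

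The overlying rim also absorbs and scatters light, even at 1050 nm. Controls have thicker rims, so I may exclude more of them, and cupping may hint at the diagnosis despite masking. I cannot remove either effect with this archive, but the fixed criteria limit discretion, and the denominators will show any imbalance. With 80 patients, a prevalence near 20% would carry an interval of roughly nine points either way, somewhat wider after exclusions, which is adequate for a first estimate.

I will run the protocol as proposed. We will independently grade one eye from each of the 120 participants, masked to group, exclude poorly visualized laminae, and score peripheral gaps at least 100 µm wide that span three consecutive B-scans, appear en face and avoid vessel shadows. My supervisor will settle disagreements. I will report each group's prevalence of OCT-visible disinsertion among gradable eyes, with 95% Wilson intervals, and percentage agreement and kappa from before adjudication.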